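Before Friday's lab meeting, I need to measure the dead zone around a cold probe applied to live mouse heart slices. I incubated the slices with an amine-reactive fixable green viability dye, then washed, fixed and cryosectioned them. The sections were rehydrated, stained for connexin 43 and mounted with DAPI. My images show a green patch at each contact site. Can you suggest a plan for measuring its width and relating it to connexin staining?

A quick measurement on mounted sections could overstate death if the live slices had received SYTOX Green, which can spread to all nuclei on wetting and needs imaging dry. Your amine-reactive dye is covalently bound to proteins, so rehydration will not move it, and your existing images are suitable. Outline each green patch using one consistent threshold and measure its width. Then compare connexin-positive area divided by tissue area inside the patch, at its border and farther away. The DAPI is only a counterstain and does not affect that boundary.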